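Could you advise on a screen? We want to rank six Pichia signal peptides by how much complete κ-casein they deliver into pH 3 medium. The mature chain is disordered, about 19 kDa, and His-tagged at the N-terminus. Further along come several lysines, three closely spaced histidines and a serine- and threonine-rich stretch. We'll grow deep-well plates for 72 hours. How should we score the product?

You'll probably want to measure a band, which means inferring length from mobility. Mobility reflects several properties, so unlike molecules can arrive at one spot. Guanine-rich DNA is a good example: a single folded strand can lag alongside multistranded forms because of its loops, and get counted as several strands.

In your cultures, proteases can cut at exposed basic residues while O-mannosylation retards the resulting pieces. You could overestimate complete casein and choose the leader that delivers the most fragment.

Even a band near 38 kDa may be truncated. Nickel capture won't settle it, even in guanidine, because tagless fragments come along, probably held by those neighbouring histidines.

Assign the bands before screening. Compare anti-His and anti-casein blots, ideally adding a C-terminally tagged construct, and inspect a stained gel for small pieces. Get Edman starts for all major bands. Then score only a band with evidence for both ends, and report the others by apparent mass as possibly truncated.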